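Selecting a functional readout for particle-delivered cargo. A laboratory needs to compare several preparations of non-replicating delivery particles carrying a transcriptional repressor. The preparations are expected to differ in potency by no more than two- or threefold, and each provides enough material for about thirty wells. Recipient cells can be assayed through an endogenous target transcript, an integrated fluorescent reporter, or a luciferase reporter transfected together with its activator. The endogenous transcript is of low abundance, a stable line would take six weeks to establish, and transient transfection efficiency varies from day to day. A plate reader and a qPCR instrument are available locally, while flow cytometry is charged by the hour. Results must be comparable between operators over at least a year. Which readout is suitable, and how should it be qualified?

I would use the luciferase reporter, transfected in bulk and frozen as single-use aliquots. This removes daily transfection variation, while the scarce endogenous transcript would make a twofold difference, only one qPCR cycle, hard to resolve.

Cotransfect a destabilised firefly reporter, its activator and a weak constitutive Renilla control. Titrate the activator to about half-maximal signal, since excess can mask repression. Freeze about a day later, banking enough in liquid nitrogen for the year, and confirm that thawed cells respond.

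Seed 10,000 to 20,000 cells per well in 96-well plates. Test each preparation at seven twofold dilutions in duplicate on two days, using 28 wells, and read at a fixed time between 24 and 48 hours. Include an aliquoted reference preparation on every plate and report relative potency from parallel curve fits.

Qualify the assay using reference material at 50, 100 and 200% nominal potency, with two operators over three days. Aim for 80 to 125% recovery and a between-run CV below 20%. Particles with inactive cargo and a reporter lacking the target site establish specificity. Chart the reference EC50 and bridge new lots side by side.

If frozen cells perform poorly or testing becomes frequent, spend the six weeks on a stable line, preferably with luciferase to avoid flow charges.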